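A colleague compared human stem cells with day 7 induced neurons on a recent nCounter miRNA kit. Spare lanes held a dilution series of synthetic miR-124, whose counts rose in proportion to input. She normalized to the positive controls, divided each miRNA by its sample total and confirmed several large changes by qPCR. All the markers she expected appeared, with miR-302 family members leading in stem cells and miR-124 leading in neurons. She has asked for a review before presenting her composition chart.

Counts on this platform come from barcoded probes that bind tagged miRNAs and are imaged individually. A miRNA therefore enters the total only to the extent that its assay responds. When an abundant species gives no signal, as miR-124 can on the human v1 kit, the remaining shares are all too large and the wrong miRNA may rank first. That situation calls for a qPCR-based estimate scaled to well-detected miRNAs.

Her dilution series shows directly that this kit responds to miR-124. The biological samples agree, since it leads in the neurons, and none of her other expected markers is missing. There is no failed reading to replace. Substituting a qPCR-derived count would only add assumptions about reverse transcription and amplification efficiency.

Her analysis can go ahead as it stands. She should keep the measured counts, calculate shares within each replicate and show their mean and spread for both cell states. The legend should give the kit version and describe the values as shares of detected miRNA counts.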